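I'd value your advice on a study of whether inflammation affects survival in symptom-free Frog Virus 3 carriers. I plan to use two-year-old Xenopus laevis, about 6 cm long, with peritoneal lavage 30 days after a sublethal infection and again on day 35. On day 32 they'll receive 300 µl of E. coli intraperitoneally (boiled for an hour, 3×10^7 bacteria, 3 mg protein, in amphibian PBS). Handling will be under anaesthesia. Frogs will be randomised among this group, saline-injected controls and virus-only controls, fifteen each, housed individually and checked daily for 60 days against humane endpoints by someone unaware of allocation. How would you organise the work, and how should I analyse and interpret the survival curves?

My first thought is whether the procedures themselves could kill enough frogs to separate the curves. That would take roughly five or six extra deaths among fifteen. Adult Xenopus generally tolerate brief anaesthesia and lavage, and the saline group shares both. They are also far less sensitive to endotoxin than mammals, so I would not expect killed E. coli alone to cause losses on that scale.

I do notice that the dose figures disagree. About 3×10^7 E. coli contain roughly 5 µg of protein, several hundred times less than 3 mg. This may be a units or concentration error, and I would resolve it before injecting, although it doesn't undermine the randomised comparison.

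I would randomise surviving, symptom-free carriers before injection, use one bacterial batch checked for sterility, and keep temperature and lavage identical, with separate equipment to prevent cross-infection. I would start the clock on day 32, count humane endpoints as events and censor survivors at the end of follow-up. I'd plot Kaplan–Meier curves, make E. coli versus saline the primary log-rank comparison, and report the mortality difference with its confidence interval. Saline versus virus-only checks the added handling.

I would read excess deaths after E. coli as evidence that the inflammatory challenge reduces carrier survival. Viral reactivation would be the likeliest explanation, which I'd confirm through kidney viral loads and histology, adding uninfected, E. coli-treated frogs if those findings were ambiguous. Similar curves would exclude only a large effect.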